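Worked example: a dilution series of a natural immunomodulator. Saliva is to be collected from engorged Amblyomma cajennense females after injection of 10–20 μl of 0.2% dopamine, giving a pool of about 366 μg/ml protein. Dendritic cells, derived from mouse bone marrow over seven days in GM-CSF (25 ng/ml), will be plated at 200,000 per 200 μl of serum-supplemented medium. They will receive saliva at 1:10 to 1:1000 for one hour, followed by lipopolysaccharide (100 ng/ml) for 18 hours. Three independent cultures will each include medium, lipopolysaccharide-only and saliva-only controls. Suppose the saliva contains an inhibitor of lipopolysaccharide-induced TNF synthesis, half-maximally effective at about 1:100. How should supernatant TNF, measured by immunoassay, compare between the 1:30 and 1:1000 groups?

The detail to notice is that crude saliva stays on the cells for about 19 hours, and the readout is a loss of secretion. Dead cells make no TNF, so toxicity could resemble suppression. The saliva-only control would not reveal this through TNF, because unstimulated cells release very little anyway.

How harsh is the exposure? At 1:30, saliva makes up about 3% of the volume and contributes roughly 12 μg/ml protein. At 1:1000, it makes up 0.1% and contributes about 0.37 μg/ml. Neither addition should appreciably alter the salt concentration, pH or nutrient supply of buffered, serum-supplemented medium. Substantial killing would require a potent cytotoxin, and nothing here points to one. Most TNF is also released within the first few hours of stimulation, so slow cell loss would have little effect on the accumulated amount. A viability stain is an easy way to document cell health, but even some death at 1:30 would only deepen the predicted fall. It could not reverse the comparison.

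The prediction therefore follows from the inhibitor's potency. Assume a simple saturating response that can approach complete inhibition. The 1:30 dilution contains about 3.3 times the half-maximal concentration, giving inhibition of 3.3/(1 + 3.3), or roughly 77%. The 1:1000 dilution contains one tenth of the half-maximal concentration, giving 0.1/(1 + 0.1), or roughly 9%.

Supernatant TNF should be clearly lower at 1:30 than at 1:1000. As rough estimates, the 1:30 group will reach a quarter of the lipopolysaccharide-only value and the 1:1000 group about 90%, a difference of around fourfold. The exact ratio depends on the steepness and ceiling of the curve. Medium and saliva-only wells should remain near baseline, and the 1:1000 group may be hard to distinguish from lipopolysaccharide alone with three cultures.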